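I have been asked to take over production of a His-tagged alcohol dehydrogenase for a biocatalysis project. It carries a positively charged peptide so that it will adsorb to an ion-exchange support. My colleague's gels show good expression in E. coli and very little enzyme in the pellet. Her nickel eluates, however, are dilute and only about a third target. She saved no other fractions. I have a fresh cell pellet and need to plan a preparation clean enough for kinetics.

What stands out is the cationic peptide on a protein that is soluble yet scarcely recovered. Such fusions often leave in the flow-through and wash, the very fractions she discarded. The tag may be masked, though that is unproven. Growing more cells or loading faster could leave that loss untouched, so I will try treating the crude lysate with sarkosyl.

1. I will lyse in 40 mM Tris pH 8.0 and 500 mM NaCl with EDTA-free protease inhibitors, and reserve a portion to purify untreated.
2. Before any centrifugation, I will add 5 mL of 2% sarkosyl in that buffer per 45 mL of lysate, giving 0.2%.
3. I will mix gently for 15–18 hours at room temperature. This treatment is the main change, and shorter or colder versions are unvalidated.
4. I will spin at 15,000 × g for 45 minutes at 4°C, then filter through 0.45 µm and 0.22 µm membranes.
5. I will load the column, wash with the Tris and salt buffer, and run a linear gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl.
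6. I will dialyze into detergent-free buffer. One option is 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl.

The method rests on only a few protein scaffolds, so my control matters. I will compare flow-throughs and washes by Western blot and calculate each yield as total eluted protein multiplied by fractional purity. That will show whether the treatment helps, although it cannot separate the detergent's effect from the incubation's.

Proteins can stay folded through this, but sarkosyl slightly alters conformation while present. After dialysis I will therefore compare activity per mole of enzyme and look for aggregates by dynamic light scattering. If I see clipping, I will test a shorter or colder incubation. I will not assume that another detergent can substitute.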